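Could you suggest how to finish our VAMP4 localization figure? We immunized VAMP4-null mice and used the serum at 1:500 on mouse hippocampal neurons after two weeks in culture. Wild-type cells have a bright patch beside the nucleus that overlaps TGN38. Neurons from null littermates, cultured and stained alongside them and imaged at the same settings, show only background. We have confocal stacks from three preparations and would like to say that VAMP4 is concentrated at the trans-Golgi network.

Go ahead with ordinary colocalization. Serum from a knockout host can recognize the target's relatives, which is most misleading when the stained cells have little target and plenty of a relative. Your signal disappears in matched null neurons, so that concern does not apply.

Subtract background, outline the compartment using TGN38 alone, and compare mean VAMP4 intensity inside it with that in the remaining cell body. Summarize by preparation and display both genotypes with identical contrast. If enrichment is consistent, state the localization as you proposed.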